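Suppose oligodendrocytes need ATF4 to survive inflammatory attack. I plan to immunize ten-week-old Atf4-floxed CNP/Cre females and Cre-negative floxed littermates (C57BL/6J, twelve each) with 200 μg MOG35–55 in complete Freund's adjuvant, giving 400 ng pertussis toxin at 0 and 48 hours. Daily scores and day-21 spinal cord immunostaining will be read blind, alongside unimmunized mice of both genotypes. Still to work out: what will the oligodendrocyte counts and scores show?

CNP is not confined to oligodendrocytes. Schwann cells make it, and lymphoid cells express it at much lower levels, so the driver could delete Atf4 in some immune cells. Since ATF4 supports the metabolism of activated T cells, could altered priming set the scores instead?

That would require deletion in a substantial share of the responding T cells or antigen-presenting cells. Weak Cre expression tends to give patchy recombination, and MOG in complete adjuvant with two doses of pertussis toxin is a strong stimulus, so the intact cells should still mount a full response. To conceal the phenotype, priming would have to weaken enough to offset a survival defect in nearly every oligodendrocyte. That is unlikely, and I expect both genotypes to face a similar attack.

The unimmunized mice should have similar oligodendrocyte counts and normal myelin, and score zero, because the proposed requirement arises during inflammation. Both immunized groups should fall ill at about the same time, roughly days 10 to 14, since onset mainly reflects T cells reaching the cord. Controls should peak at roughly 2.5 to 3 on a five-point scale, with a limp tail and hindlimb weakness or paralysis. Knockouts should reach higher scores and show less early recovery.

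At day 21, both immunized groups should have fewer CC1-positive oligodendrocytes than their unimmunized counterparts, but the loss should be clearly greater in the knockouts, especially in and around lumbar white matter lesions. Larger areas of myelin loss and more damaged axons should accompany it, with broadly comparable T cell infiltration. With twelve mice per group, the counts will probably separate more cleanly than the scores, which are coarse and vary between animals.

The expected result is therefore greater oligodendrocyte loss and more severe disease in the knockouts, with similar onset.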